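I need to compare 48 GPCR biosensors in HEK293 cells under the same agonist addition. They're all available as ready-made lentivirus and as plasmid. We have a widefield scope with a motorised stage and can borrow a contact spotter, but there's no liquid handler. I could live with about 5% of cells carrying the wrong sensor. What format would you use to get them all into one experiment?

I'd print the plasmids as a reverse transfection array in one glass-bottomed chamber. HEK293 cells transfect readily, and one bath gives every sensor the same agonist addition.

These are reasonable starting conditions:

- For each sensor, mix 1 to 2 µg of DNA with about 3 µl of Lipofectamine 2000 in 10 µl of Opti-MEM containing 0.1 to 0.2 M sucrose. After 20 minutes, add an equal volume of 0.2% gelatin with a little fibronectin.
- Print 300 to 400 µm spots about 1 mm apart, in scattered triplicates with blanks and a fluorescent orientation marker. Wash the pin between samples and dry overnight with desiccant.
- Seed about 40,000 to 50,000 cells per cm² without swirling, and image at 24 to 48 hours.
- Record a baseline at 10× with autofocus, then gently add warm 2× agonist in an equal volume, since HEK cells lift easily. Finish with a saturating positive control and run vehicle in a second chamber.

Your lentivirus is also an option if you can make fibronectin islands on cell-repellent polyacrylamide. Print it in trehalose/protamine buffer and seed the dried array the same day. Leave it still for 30 minutes at room temperature, then incubate in the same medium for two to three days. Don't rinse before seeding or after attachment, as this may sweep virus or cells between islands. Whether it meets your 5% needs checking.

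With either array, first pilot a GFP and mCherry checkerboard and count cells of the wrong colour. If they exceed 5%, improve pin washing, widen the spacing and analyse only spot centres. For the real comparison, normalise each cell to its baseline, compare similar expression levels and repeat on three days.

Time the stage loop too. Visiting 48 positions can take a minute, which suits sustained responses but misses calcium peaks and rapid G protein kinetics.

For fast responses, or if the pilot fails, use a coated 96-well imaging plate with one sensor per well and about 100 ng of plasmid each. Add agonist from one master mix, well by well for fast kinetics or by multichannel for slow ones. This is also less work for a one-off comparison if additions needn't be simultaneous. The lentivirus is also useful for making stable lines of your favourites.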